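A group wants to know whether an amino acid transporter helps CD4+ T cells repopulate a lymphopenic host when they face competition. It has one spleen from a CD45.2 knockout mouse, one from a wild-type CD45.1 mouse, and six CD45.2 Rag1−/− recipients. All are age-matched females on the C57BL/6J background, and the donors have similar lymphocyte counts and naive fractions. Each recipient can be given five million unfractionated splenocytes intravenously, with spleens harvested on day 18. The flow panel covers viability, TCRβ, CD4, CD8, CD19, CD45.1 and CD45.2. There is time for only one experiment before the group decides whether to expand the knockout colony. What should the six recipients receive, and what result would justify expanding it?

Five million splenocytes should contain roughly a million CD4+ T cells. An equal mixture for six recipients needs fifteen million splenocytes from each donor, well within one spleen's yield. Even if only a tenth engraft, each genotype starts with tens of thousands of CD4+ cells, so chance seeding should barely move the ratio.

The apparent difficulty is that the knockout and the hosts are both CD45.2. However, Rag1−/− mice make no mature T cells, and their CD4-bearing dendritic and innate lymphoid cells lack TCRβ. Within a live TCRβ+ CD4+ gate, CD45.2 therefore identifies the knockout. Rejection is also unlikely to matter, since the mice share MHC and the CD45 difference is only weakly antigenic.

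Is eighteen days enough? Slowly proliferating cells may divide only once or twice, but those responding to commensal antigens can divide seven or more times and should dominate by harvest. A fifteen percent lower yield per round, compounded over seven rounds, gives about a threefold deficit. Congenic strain differences should be smaller than that, and unusually successful clones should mostly add scatter between mice.

Giving some recipients a single genotype would ask whether the defect occurs only under competition, which the colony decision does not require. It would also sacrifice replicates in which both genotypes share the same environment. The lasting limitation is that six recipients still represent only one donor pair.

Give all six the same mixture of 2.5 million knockout and 2.5 million wild-type splenocytes, staining an aliquot to measure the starting CD4+ T cell ratio. Divide each day-18 knockout to wild-type ratio by that input. Expand the colony if the geometric mean is about 0.5 or lower, with the knockout behind in at least five mice. I am confident this design can reveal a large disadvantage, though attributing it firmly to the transporter will take the additional donors that expansion provides.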